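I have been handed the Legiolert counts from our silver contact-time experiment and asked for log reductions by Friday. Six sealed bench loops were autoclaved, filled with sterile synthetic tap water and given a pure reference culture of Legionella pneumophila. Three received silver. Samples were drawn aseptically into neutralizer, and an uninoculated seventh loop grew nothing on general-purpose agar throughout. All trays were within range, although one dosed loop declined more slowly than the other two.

I should convert the well counts straight to most probable numbers and calculate the reductions as usual.

The slow loop did make me pause. In real plumbing, other bacteria can settle at one outlet and turn wells brown or cloudy, making it look as though Legionella is resisting treatment there. With such samples I would check random positive wells from each tray by species-specific PCR. That problem needs a second organism, however. These loops began sterile, received one pure culture and stayed closed, and the uninoculated loop gives me no reason to suspect our handling. Identifying the wells would only tell me what we put in.

I will read each MPN from the large and small well counts and apply its dilution factor. For each loop and time, the reduction is log10(starting concentration/current concentration). Subtracting the mean reduction in the undosed loops will allow for natural die-off. The slow loop stays in the analysis as a valid replicate, and I will show all three curves with their mean and spread.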